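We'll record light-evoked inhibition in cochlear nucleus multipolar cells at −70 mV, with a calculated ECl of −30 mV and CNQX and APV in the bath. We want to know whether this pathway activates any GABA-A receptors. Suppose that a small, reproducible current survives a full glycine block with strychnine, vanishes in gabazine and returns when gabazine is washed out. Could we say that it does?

Most people would first suspect a stray glutamate current, but your CNQX and APV take care of that.

A subtler issue is viewing two receptors at one voltage, since a shared setting can shortchange whichever responds weakly there. GABA-A currents can reverse 10–15 mV below glycine currents and about 30 mV below calculated ECl, leaving them little driving force at −70 mV. This is unexplained and reports conflict, so anyone estimating shares should check both current-voltage curves in each cell and compare slopes.

To mislead, however, the effect needs a claim about size or absence. You ask only about presence, and a weak driving force cannot create a reversible, gabazine-sensitive response where no receptors open.

So yes, that result would answer your question. Record at −70 mV as planned, show the strychnine, gabazine and washout traces, and report that the pathway activates GABA-A receptors.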